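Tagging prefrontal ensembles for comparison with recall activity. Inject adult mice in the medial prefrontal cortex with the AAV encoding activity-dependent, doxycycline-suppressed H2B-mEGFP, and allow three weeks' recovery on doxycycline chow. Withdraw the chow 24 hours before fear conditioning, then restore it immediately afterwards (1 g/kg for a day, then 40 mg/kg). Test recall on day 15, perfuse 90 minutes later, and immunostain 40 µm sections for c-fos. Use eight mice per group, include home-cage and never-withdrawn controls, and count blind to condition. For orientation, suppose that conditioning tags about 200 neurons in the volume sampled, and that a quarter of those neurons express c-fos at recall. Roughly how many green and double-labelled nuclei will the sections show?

Let's follow the green label first. It is made during the window off doxycycline, and new synthesis largely stops once the high-dose chow takes effect. We then need that pulse to remain visible for fifteen days. Ordinary soluble GFP would fade considerably over that time, but ours is fused to H2B and incorporated into chromatin. Histone labels are lost largely through dilution at cell division, and these neurons don't divide. Some histone exchange and degradation will dim them, but we count nuclei rather than measure brightness. To lose a large share, we would need many to drop below detection, and with a tag that persists for weeks we should lose only a few of the faintest.

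Could we gain green cells instead? Activity during the day before conditioning, or before suppression resumes, will label some neurons, and there may be a little leak. The home-cage group estimates labelling during the open window, and the never-withdrawn group estimates leak. These affect how many green cells we attribute specifically to learning, but there is no reason to expect them to swamp the tagged population. Recall itself should add very few, because the mice are on doxycycline and are perfused only 90 minutes later.

That interval also suits the second marker, since c-fos protein is near its peak. Any c-fos from conditioning disappeared long ago, so the stain reports activity around recall. Both signals are nuclear, which makes overlap straightforward to score in optical sections.

We should therefore see roughly 200 green nuclei in the sampled volume, with about 50 of them also positive for c-fos, giving 25% reactivation. There will also be c-fos-positive nuclei without green, and their frequency among all neurons gives us the chance overlap against which to compare that quarter.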